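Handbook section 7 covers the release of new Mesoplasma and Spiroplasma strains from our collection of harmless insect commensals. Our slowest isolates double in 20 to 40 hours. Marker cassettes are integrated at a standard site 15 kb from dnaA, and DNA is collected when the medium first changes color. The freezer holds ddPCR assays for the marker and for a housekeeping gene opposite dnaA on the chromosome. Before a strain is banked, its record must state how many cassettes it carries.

1. **Design a reference within about 10 kb of the cassette.** It must be single copy, outside the homology arms and absent from the vector. Replicating cells carry extra origin-proximal DNA, so one cassette can plausibly read 1.3–1.7 against the stocked housekeeping assay.
2. **Do this for slow isolates too.** The bias depends on replication time divided by doubling time, and both may be long. Borrowed fork speeds can badly underestimate it.
3. **Duplex marker and neighbor.** Calculate λ = −ln(negative droplets/total droplets) per channel to allow for multiple occupancy, and record λ_marker/λ_neighbor.
4. **Run replicate wild-type cultures at the same stage.** Native insertion site/neighbor defines the single-copy range, provisionally 1.0–1.2.
5. **Measure neighbor/housekeeping in both strains.** This reveals the actual positional bias. Correct a marker/housekeeping ratio only by dividing by the value from its own extract, since harvests may differ.
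6. **Confirm by spanning PCR or sequencing before banking.** Counts do not show structure. If marker/neighbor reproducibly exceeds baseline, test for backbone and extra insertions.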